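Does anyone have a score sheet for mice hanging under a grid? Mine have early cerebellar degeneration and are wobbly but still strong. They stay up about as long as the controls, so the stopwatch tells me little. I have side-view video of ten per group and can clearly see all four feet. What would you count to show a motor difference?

People usually count hind feet leaving the grid as failed grips, but that can rank the healthy group worst. Well-coordinated mice sometimes hang by their front paws as they explore, whereas wobbly ones rarely risk it and keep stopping instead.

Have a blinded scorer count those forelimb-only hangs as a probable sign of ability. Separately, count and time the stops as a sign of impairment, trying a 1 s minimum because they often last under 3 s. Support for this is still thin, so confirm both directions against beam walking within each group.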